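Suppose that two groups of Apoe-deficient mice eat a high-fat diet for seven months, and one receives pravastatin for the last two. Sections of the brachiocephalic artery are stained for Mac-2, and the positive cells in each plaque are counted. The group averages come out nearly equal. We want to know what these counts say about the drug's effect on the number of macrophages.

A macrophage enters the count only if it carries galectin-3, the Mac-2 antigen. If a plaque holds M macrophages and a fraction f carry it, the count is approximately

S = f × M.

Dividing treated (t) by control (c) gives

S(t)/S(c) = [f(t)/f(c)] × [M(t)/M(c)],

and rearranging gives

M(t)/M(c) = [S(t)/S(c)] × [f(c)/f(t)].

Reading the stain directly thus assumes that f is equal in both groups. Yet f falls as plaques advance and rises with statin treatment. If it were 0.3 in controls and 0.5 with the drug, equal counts would conceal a 40% reduction.

One measurement cannot determine two unknowns, however many mice we add. We must measure M with a broader marker. Co-stain three to five sections per mouse for CD68, galectin-3 and nuclei, and count whole plaques. Report CD68-positive cells as the total, and separately report f, the double-positive count divided by the CD68-positive count. Use the last equation only to check consistency, with f measured in these animals. Without that staining, M remains undetermined.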